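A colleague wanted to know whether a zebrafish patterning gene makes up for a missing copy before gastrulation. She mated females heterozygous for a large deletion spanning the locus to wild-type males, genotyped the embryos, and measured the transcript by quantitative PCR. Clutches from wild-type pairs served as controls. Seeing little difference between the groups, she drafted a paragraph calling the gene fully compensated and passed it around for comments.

That conclusion is provisional, because the groups also have different mothers. A female lacking one copy of many genes may lay altered eggs that raise even zygotic transcription, so partial compensation can look complete. The evidence for this comes from flies and is narrow, so test it in these fish. Mate deletion males to females of the control genotype, repeating the original mating alongside. For each, divide mean heterozygote expression by the control mean to get R, and calculate compensation as 2R − 1. Report both, but base the claim on the carrier fathers.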